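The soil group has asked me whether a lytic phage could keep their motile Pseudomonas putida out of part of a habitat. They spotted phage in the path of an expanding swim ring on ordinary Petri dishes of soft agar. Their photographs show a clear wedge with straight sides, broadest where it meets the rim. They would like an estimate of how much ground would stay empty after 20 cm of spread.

Normally I would extend the wedge's sides, but that assumes they never turn. Killing leaves attractant uneaten, which can steer both flanks inward until they reunite, carrying only a narrow, stable infection onward. Small dishes end too soon to show this. Models with exponential lysis timing, or one field for both food and attractant, miss it too. I can't assume closure in this species, so I'll inoculate near the corner of an oil-covered 24-cm plate, put phage 2 cm ahead, and follow the gap at the front for about 48 hours.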